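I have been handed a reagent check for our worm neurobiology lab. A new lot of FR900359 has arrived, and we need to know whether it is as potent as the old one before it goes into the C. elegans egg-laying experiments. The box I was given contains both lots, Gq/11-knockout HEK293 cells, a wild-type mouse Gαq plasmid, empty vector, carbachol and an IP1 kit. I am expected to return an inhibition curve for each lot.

IP1 data arise when carbachol activates the cells' M3 receptors, the introduced Gαq stimulates phospholipase C, and lithium blocks the breakdown of the resulting IP1. The Gαq therefore has to fold and couple to the receptor before I can measure any inhibition.

That can fail with a nematode Gαq, which may show nothing until the chaperone RIC-8A and extra M3 are added together, even though each is ineffective alone. Reports from different labs are mixed, so with a worm construct I would start with both and check the requirement by leaving each out. But my plasmid encodes mouse Gαq, for which endogenous M3 and the cells' own folding machinery suffice. The later use of the drug in worms does not change this assay. I will use the ordinary setup.

1. I will transfect 2.8 million cells per 10 cm dish with 3 µg Gαq, 5 µg empty vector and 24 µg polyethylenimine. The control dish gets 8 µg empty vector.
2. After 48 hours, I will put 50,000 cells in each well of a 384-well plate and titrate carbachol up to 100 µM in LiCl buffer, for 40 minutes at 37 °C.
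3. I will convert the readings to IP1 concentrations and subtract unstimulated values. The response must rise with dose and exceed vector across three independent transfections.
4. I will pick one carbachol dose from that curve, then pretreat cells with matching dilution series of both lots on the same plate, keeping solvent constant.
5. I will normalize to the solvent response, fit both curves, and calculate the ratio of new to old IC50 for each of three transfections.
6. I will confirm inhibition by calcium mobilization and list those potencies separately.

A ratio near one, within run-to-run scatter, will support using the new lot. I will label the values as potencies against mouse Gαq.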